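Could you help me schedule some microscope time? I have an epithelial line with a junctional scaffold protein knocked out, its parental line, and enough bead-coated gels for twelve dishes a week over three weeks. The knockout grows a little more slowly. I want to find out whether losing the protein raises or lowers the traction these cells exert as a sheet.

Most people would image both lines at one matched coverage. However, parental traction may fall to about a third at closure while the knockout holds steady, so your chosen coverage could decide the sign. This isn't established across lines, so test it.

Each week, give each genotype three gels at about 80% coverage and three fully closed, seeding the knockout more densely to equalize culture time. Compute ln(knockout/parental traction) separately for each state, and put a confidence interval on their difference across weeks. Then graph absolute traction against coverage to learn which line changes.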